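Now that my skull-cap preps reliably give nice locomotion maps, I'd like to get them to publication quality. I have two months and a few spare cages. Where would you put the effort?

I'd put most of the effort into showing that the maps are neural. Through the skull, blood volume changes alone can produce a fast rise at running onset and then a slow decline, and reviewers will ask about that first. Assuming you're imaging GCaMP, I'd work in this order.

1. Use the spare cages for three or four GFP controls, with matched expression, surgery and analysis. Start now, since viral expression takes three to four weeks.
2. In the first two weeks, add or validate hemodynamic correction. Interleaved 405 nm is the usual choice but can miss this artifact, so check that corrected GFP traces are flat both early and late. Add 530 nm reflectance if vessel patterns survive or the controls still respond.
3. Record wheel speed and face video on the imaging clock. Define onsets by at least three seconds of prior stillness, and mask wheel noise.
4. Register to the Allen atlas, checking alignment with visual and whisker responses.
5. Freeze the protocol by week four, then collect about three sessions from each of six to eight mice, aiming for 30 or more clean onsets per animal. Treat the mouse as the unit for statistics.

Keep the last two weeks for analysis, and leave the surgery alone unless the fast rise survives correction in GFP mice. Replacing the skull with glass may remove most of it, though not the slow decline. If GFP mice can't be ready in time, use reflectance correction and say that the neural contribution remains undetermined.

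Build the control figure early, with raw and corrected GCaMP and GFP maps on one color scale, at matched running speeds. Claim activity only where GCaMP clearly exceeds GFP.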